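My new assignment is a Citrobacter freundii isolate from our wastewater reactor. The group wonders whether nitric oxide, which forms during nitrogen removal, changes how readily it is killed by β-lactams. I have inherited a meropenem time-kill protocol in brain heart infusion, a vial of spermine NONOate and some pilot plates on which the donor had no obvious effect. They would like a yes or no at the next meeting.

The first thing to do is repeat the same dose in minimal salts with 0.4% glucose, beside the infusion broth. Citrobacter is metabolically flexible, and in rich medium it may keep its proton motive force through fermentation or other electron acceptors. Killing could then continue despite NO, and I would wrongly answer no.

I'll grow and treat the cells in each medium at matched density and aeration. They must be exponential, since stationary cells may hardly die anyway.

Each medium gets four flasks: nothing, donor, meropenem, and both. Survival is S = final CFU / initial CFU, and protection is log10(S with both / S with meropenem alone). I need good killing by meropenem in both media for that comparison to mean anything.

Two more flasks get the uncoupler CCCP, with and without drug, as a positive control. I'll start near 50 µM and adjust it and the donor until neither kills alone. Lethal NO levels could act synergistically with the antibiotic, and this test would no longer apply.

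Oxygen uptake wouldn't tell me whether the membrane is still energized. After about 15 minutes of NO, I'll read 1 µM DiSC3(5) in buffer containing amino acids for broth cells or glucose for minimal cells. Brighter means more depolarized. I'll size each shift against that medium's untreated and depolarized references, because a partial drop may barely protect.

Greater depolarization and protection in glucose would mean medium-dependent tolerance. Protection by CCCP alone would send me to check dose, donor decay and detoxification. Killing despite strong, lasting depolarization would count against this mechanism.

The evidence is thin and concerns imipenem in E. coli and Salmonella, so I need independent replicates for my isolate and drug. The dye sees only the electrical component, and growth arrest or unequal NO exposure could contribute. I'll record growth and state the medium with my answer.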